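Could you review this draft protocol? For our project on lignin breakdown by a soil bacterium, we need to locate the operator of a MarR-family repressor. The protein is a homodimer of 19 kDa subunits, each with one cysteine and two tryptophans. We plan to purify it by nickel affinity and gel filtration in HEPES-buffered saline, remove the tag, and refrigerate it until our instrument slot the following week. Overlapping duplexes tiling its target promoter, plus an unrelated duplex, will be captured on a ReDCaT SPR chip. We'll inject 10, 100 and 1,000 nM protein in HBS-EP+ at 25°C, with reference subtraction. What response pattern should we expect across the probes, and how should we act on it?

I expect a MarR dimer to recognize a short inverted repeat, so one probe, or two neighbors sharing the site, should bind at 10 or 100 nM and approach saturation. Two operators could give two clusters. One 38 kDa dimer per duplex should give a response of the same order as the captured DNA, so sensitivity doesn't worry me. I'm assuming the overlaps are long enough, around 20 bases or more, to keep a site intact.

The test surface carries duplex DNA that the reference lacks, so subtraction won't remove general DNA binding, especially at 1,000 nM. The unrelated duplex reveals that, and the lower concentrations should separate it from specific recognition. The tag will be gone, and gel filtration should remove aggregates and much of any loosely bound ligand. EDTA in the running buffer would matter for a metal-dependent repressor, but nothing here suggests one.

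The protein injected next week may differ from the protein that leaves the column, though. Each subunit has a cysteine, and it will spend days in aerated buffer without reductant, after contact with nickel that can promote thiol oxidation. One cysteine per subunit is enough for a disulfide across the dimer, and several MarR proteins use cysteine oxidation to release DNA. I don't know whether this cysteine is exposed or regulatory. If it is, I could see weak or flat responses on every probe and wrongly conclude that the operator lies elsewhere. Neither control would expose that, and a disulfide-linked dimer would look normal by gel filtration.

Oxidation is therefore a plausible route to a false negative, and cheap enough to prevent that I would amend the protocol. I'd keep about 1 mM TCEP in the gel filtration and storage buffers, with fresh reductant in the samples and matched running buffer, and run a nonreducing gel on an alkylated aliquot before the slot. Then I'd take probes binding well above the unrelated duplex at 10 to 100 nM as locating the operator, and trim their shared sequence to define it.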